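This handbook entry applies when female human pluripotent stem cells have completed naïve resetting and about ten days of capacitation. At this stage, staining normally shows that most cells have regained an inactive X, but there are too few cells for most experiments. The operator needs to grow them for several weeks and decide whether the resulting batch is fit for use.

1. Bank cells and fix baseline coverslips, because X inactivation can erode in culture.
2. Expand in E8. XAF (XAV939, Activin A, FGF2) continues Wnt inhibition, yet can lose XIST entirely within about seven weeks.
3. At three weeks and harvest, count nuclei lacking both XIST clouds and H3K27me3 domains. Biallelic XACT alone is insufficient, because newly inactivated chromosomes can retain it.
4. Harvest early, because E8 only delays erosion.
5. Split one batch between media for each new line, because the supporting evidence is limited.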